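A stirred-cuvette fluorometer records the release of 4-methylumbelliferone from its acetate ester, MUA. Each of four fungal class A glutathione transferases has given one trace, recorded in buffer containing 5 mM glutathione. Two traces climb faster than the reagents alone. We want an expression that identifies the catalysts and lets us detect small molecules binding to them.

Fluorescence accumulates through spontaneous hydrolysis, cleavage by glutathione, and catalysis. Omitting enzyme removes only catalysis, so at glutathione concentration G:

v(G) ∝ slope(enzyme, G) − slope(no enzyme, G).

Using glutathione-free cuvettes as negatives assumes v(0) = 0. Yet these enzymes can cleave MUA slowly unaided, and glutathione accelerates some while suppressing others, probably through overlapping sites. Neither rate predicts the other.

Therefore, measure v(0) and v(5 mM) separately, following 2 µM enzyme with 200 µM MUA for an hour. Either rate being clearly positive indicates activity. Ligand binding is then reported by inhibition of v(0).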